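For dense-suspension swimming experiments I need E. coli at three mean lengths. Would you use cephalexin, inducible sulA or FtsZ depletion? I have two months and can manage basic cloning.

I would use inducible sulA. It needs only one plasmid, fits comfortably into two months, and avoids the lysis that cephalexin can cause. Put it under a tight tetracycline-inducible promoter in a strain you know swims well. Induce fully and vary the time, starting with 0, 30 and 60 minutes, since partial induction tends to broaden the length distribution. Wash into motility buffer without growth nutrients, then check length and speed before and after each experiment, as division can resume.

While cloning, pilot with cephalexin at about 20 µg/mL. If those cells survive concentration, swim well and remain dispersed throughout a run at your highest density, you could simply stay with it. Cephalexin can strongly increase clumping through antigen 43, confounding length with stickiness, and sulA needs its own check. If cells clump, try a Δflu strain, which lacks this adhesin, for all lengths, confirming that it swims like its parent.

FtsZ depletion takes more strain construction and is mainly worthwhile if you can borrow a strain and need steady-state lengths.

Compare all three lengths at equal volume fraction.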